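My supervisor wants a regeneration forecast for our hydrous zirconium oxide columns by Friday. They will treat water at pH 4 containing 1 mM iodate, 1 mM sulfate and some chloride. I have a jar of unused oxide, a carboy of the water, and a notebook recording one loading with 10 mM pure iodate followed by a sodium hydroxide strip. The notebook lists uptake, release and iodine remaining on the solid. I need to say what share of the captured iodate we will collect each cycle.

I must load unused oxide with the water in the carboy, at its own pH, and base the forecast on that. How much iodate withstands alkali is set by the loading conditions. The notebook's strong, pure solution favors a residue that should mostly be absent with our weaker, sulfate-bearing water. Diluting the stock into sodium chloride would not do, since chloride is too feeble a competitor.

Borrowing the notebook's percentage would probably make me too pessimistic. Borrowing its residue per gram could wipe out most of our predicted return, because we may bind only a few tenths of a millimole per gram in total. That calculation assumes the stubborn sites fill with iodate first, and being hard to empty is no evidence of that. My working expectation is lower capacity with close to full release.

At the bench, I will weigh the oxide to get m and collect fractions of volume ΔV until their concentration C holds at the feed value C₀. Uptake is then q = Σ(C₀ − C)ΔV/m. If sulfate pushes iodate out and C overshoots, I will keep going and retain those negative contributions. Dropping them would inflate uptake and create a false residue.

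Next I will rinse briefly and apply 0.1 M NaOH until further release is negligible. The total collected divided by qm gives my recovery. Should it fall short, I will look for the missing iodine on the solid from a duplicate column.

To restore the exchange sites, I will rinse and then pump 0.1 M HCl until both ends of the column read the same pH. I will run four cycles and give the first its own line, as it may be poorer even with sulfate present.

I will describe sulfate blocking as a plausible explanation only. Distinguishing it from a concentration effect would take loadings at both 1 and 10 mM iodate, with and without sulfate, all stripped alike.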